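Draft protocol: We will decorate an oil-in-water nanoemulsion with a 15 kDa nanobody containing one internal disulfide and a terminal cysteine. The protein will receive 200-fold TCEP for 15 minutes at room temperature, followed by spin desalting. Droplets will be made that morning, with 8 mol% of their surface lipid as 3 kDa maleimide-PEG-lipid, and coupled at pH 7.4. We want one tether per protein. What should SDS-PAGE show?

Comments: Many readers would worry about leftover TCEP consuming the maleimide, but your desalting covers that.

My concern is that both activation and capture are set high, with nothing intermediate to compare. Yields often climb with input and then fall as competing outcomes take over. Even seeding coverslips with more of the oral bacterium Porphyromonas gingivalis can produce less biofilm, although the reason there is unknown.

Your competing outcome is multiple tethering. This reduction can apparently open a nanobody's buried disulfide, and on 8 mol% maleimide liposomes it can give a band near 25 kDa, consistent with three lipids. I suspect that droplets will behave similarly. If so, free protein will vanish and you will record a success, despite having little of the 18 kDa product. The liposome settings give a starting point for checking.

1. Reduce portions for 5 minutes at room temperature and 15 minutes on ice, keeping your original treatment as a reference. Desalt each without delay.
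2. Couple each to the planned droplets and to droplets with 4 mol% maleimide-lipid plus 4 mol% methoxy-PEG-lipid.
3. Quench with cysteine and run the unpurified samples beside free nanobody.
4. Adopt the condition that puts the most conjugate near 18 kDa while leaving little protein uncoupled.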